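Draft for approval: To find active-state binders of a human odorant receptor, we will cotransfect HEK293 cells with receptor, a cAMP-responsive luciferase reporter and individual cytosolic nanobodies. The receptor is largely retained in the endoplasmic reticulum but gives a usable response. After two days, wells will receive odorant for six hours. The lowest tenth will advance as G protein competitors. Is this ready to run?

Comments: The candidates spend days with a target that struggles to reach its destination. Under such conditions, stabilization may add more working molecules than obstruction takes away. Good binders could therefore land among the high wells and be discarded.

In yeast, active-state nanobodies can amplify angiotensin receptor signaling twofold to more than tenfold without affecting baseline, probably by chaperoning, while other pairs inhibit. The direction in these mammalian cells needs measuring, so revise as follows.

1. Include an irrelevant nanobody, and read every clone with zero and maximal odorant.
2. Keep high and low responders separately.
3. Retest enhancers for roughly doubled maximal output and unchanged basal output.
4. Stain an extracellular receptor tag on intact cells. Chaperoning should produce surface gains that track signaling.
5. Confirm specificity with an unrelated receptor and state preference with an agonist-affinity shift.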